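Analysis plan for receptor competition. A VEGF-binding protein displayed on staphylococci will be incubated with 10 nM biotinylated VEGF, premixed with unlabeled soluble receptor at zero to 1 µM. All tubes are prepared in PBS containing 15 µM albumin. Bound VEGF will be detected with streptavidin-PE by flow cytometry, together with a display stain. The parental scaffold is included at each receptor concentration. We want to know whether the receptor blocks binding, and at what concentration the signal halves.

These data arise when displayed protein captures biotinylated VEGF, which then recruits fluorescent streptavidin. If receptor-bound VEGF cannot attach to the displayed protein, the cells grow dimmer as receptor is added.

The baseline of such an assay can slope upward when albumin is raised to hundreds of micromolar. Target binders may then brighten while negatives do not, and an unrelated binder of the same target is needed throughout the series. Here albumin is 15 µM in every tube. It is far below that range and does not vary, so it cannot produce a trend across the titration. The ordinary negative control and a flat no-competition baseline are appropriate.

1. Gate single, display-positive cells with the same gates for all samples, and record median PE and display fluorescence.

2. Inspect the parental scaffold across the series. It should remain at background, and any increase will be investigated as nonspecific staining.

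3. Subtract the matching parental PE value from each sample, and divide by that sample's display signal.

4. Express each result as a percentage of the receptor-free sample from the same run.

5. If the signal declines, fit y = bottom + (top − bottom)/[1 + (C/IC50)^h], where C is receptor concentration and h is the slope factor. Examine the residuals and check that the data define both plateaus.

6. Fit independent runs separately, and report the geometric mean IC50 with its confidence interval. Report the lower plateau too, because IC50 marks half of the starting signal only when inhibition is complete. If the signal never halves, state that.

A concentration-dependent fall will be read directly as competition, and a flat curve as no detectable competition up to 1 µM receptor. The IC50 applies to this VEGF concentration and buffer and will not be presented as a dissociation constant.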